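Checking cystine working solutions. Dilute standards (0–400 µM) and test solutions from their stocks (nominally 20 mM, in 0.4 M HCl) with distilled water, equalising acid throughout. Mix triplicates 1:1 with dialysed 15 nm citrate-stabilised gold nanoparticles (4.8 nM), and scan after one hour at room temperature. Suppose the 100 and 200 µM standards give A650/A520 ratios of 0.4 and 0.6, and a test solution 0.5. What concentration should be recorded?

The A650/A520 ratio reports aggregation whatever its cause, so standards and tests need matching backgrounds. In a sample such as tears, salts or other solutes might alter aggregation independently of cystine. These solutions, however, contain only cystine, distilled water and HCl, and the acid is equalised, so its contribution is already included in the calibration.

The test ratio lies midway between the bracketing standards, and linear interpolation gives 100 + 100 × (0.5 − 0.4)/(0.6 − 0.4) = 150 µM. Standards and tests underwent the same 1:1 mixing, so no twofold correction is needed. Record approximately 150 µM cystine for the test solution before nanoparticle addition.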